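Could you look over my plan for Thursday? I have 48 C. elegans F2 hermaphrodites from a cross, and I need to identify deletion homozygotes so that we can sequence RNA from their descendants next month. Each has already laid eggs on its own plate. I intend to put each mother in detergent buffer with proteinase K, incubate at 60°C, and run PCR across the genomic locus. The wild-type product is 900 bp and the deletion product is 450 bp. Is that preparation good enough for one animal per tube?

Yes, use the digestion as planned. A warm proteinase K incubation is a concern when you need intact RNA from the animal being digested, because its RNA can fragment while the yield stays normal. That job calls for bead milling without predigestion. These mothers are supplying genomic DNA, which comes through digestion well enough for PCR, and your RNA will come from other animals.

1. Pick each mother into about 5 µL of lysis buffer with fresh proteinase K, and confirm that she is in the liquid. Label the tube to match her plate.
2. Incubate at 60°C for an hour to release the DNA.
3. Heat at 95°C for 15 minutes so that the protease cannot destroy your polymerase.
4. Use 1–2 µL per PCR, alongside wild-type, known heterozygous and no-worm controls.
5. Keep the plates whose mothers give only the 450 bp band.

Make sure the heterozygous control shows both bands, since the shorter product can outcompete the longer one. Then confirm your chosen lines on a few offspring and expand them.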